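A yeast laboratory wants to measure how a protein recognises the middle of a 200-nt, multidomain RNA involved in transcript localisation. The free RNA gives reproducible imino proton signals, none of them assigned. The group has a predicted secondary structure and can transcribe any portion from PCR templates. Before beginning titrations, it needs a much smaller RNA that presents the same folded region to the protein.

Imino protons are visible mainly when pairing protects them from exchange with water, and their shifts reflect their surroundings. The parent spectrum is therefore a fingerprint even without assignments, whereas a prediction may invent or omit helices. Because conditions also affect peaks, record everything identically, starting with 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K.

With boundaries unknown, sampling should be regular. Remove 10, 20, 30 and 40 nt from both ends, continuing to the target region and accounting for residues added for transcription.

Deleting a flank removes signals, while rearranged pairing creates them. Thus even one clear new peak is suspect. Core damage also removes signals, so provisionally define core peaks as those that any shorter fragment shows at their parent positions.

Now consider a cut through a helix. It leaves a strand that may capture another partner until a deeper cut removes it. Correct folding can therefore disappear and return as length decreases, and stopping at the first failure can leave a needlessly large RNA. Recombine the primers into asymmetric fragments at 10-nt intervals, including ones shorter than the failures, and watch for returning native peaks.

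A usable end must exclude the interfering strand yet retain every stabilising contact. Only one length may satisfy both demands. Hence a longer fragment with extra peaks and a shorter one with missing peaks can enclose a success. Fix one end and extend the shorter fragment in single nucleotides, since steps of two could skip it. Then try shortening the opposite end.

Select the shortest fragment with all core peaks and none added. Overlay its imino NOESY on the parent's, test protein binding, and only then guide assignment with models consistent with the observed noncanonical pairs.

Experimental support is narrow and comes from magnesium-free conditions, so repeat the comparison in your binding buffer. Matching iminos do not prove identical tertiary structure, and a single-domain RNA may have no separable core.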